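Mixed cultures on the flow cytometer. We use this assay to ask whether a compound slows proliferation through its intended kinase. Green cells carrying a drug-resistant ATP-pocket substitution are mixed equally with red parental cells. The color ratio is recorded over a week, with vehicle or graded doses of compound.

Most people first look for green enrichment and call its absence off-target action. However, a weakened mutant may grow normally by leaning on another kinase, and inhibiting both can erase its advantage.

1. Compare drug-free substrate phosphorylation per unit of mutant and parental enzyme, because growth hides weakness.
2. Plate a selective inhibitor of the suspected backup, because green depletion suggests dependence.
3. Plate a second target inhibitor that the mutant resists and that spares the backup, because depletion should then disappear.

Evidence for this compensation is limited, so check whether restoring activity removes the hypersensitivity.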